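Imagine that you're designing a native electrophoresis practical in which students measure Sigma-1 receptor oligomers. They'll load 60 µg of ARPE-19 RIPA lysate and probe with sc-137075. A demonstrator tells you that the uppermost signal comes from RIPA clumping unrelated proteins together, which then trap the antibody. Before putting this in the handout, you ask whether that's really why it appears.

The demonstrator's explanation is only a possibility, as the source of that signal has not been identified. What you can tell the class firmly is that the top region is about as strong in knockout cells as in normal ones. It is background, however much it resembles a giant receptor complex, and students who count it will overestimate oligomers. Notice that this very antibody gives one clean band after SDS-PAGE. Native bands need a native control.

So build the practical around four equally loaded lanes on one gel: wild type and knockout, each treated for three hours with vehicle or 2 µM BD-1047. Give students unsaturated images and ask which regions vanish with the receptor. Those are the ones they may measure. If your teaching lab lacks a knockout, let them make working assignments from the antagonist, which shifts signal out of the lower, protomer region into the middle, oligomer region.

In the handout, call the top "non-specific background", and have everyone calculate middle divided by middle plus lower.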